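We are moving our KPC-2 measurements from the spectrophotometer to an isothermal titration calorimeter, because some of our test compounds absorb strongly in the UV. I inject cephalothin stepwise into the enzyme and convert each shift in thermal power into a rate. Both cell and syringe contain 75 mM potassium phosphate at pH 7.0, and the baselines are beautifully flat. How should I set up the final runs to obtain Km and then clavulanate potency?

Put both cell and syringe solutions into 10 mM HEPES with 150 mM NaCl, pH 7.0, and remeasure the reaction enthalpy there. Phosphate competes for the KPC-2 active site (Ki about 7 mM), multiplying Km by roughly 1 + [phosphate]/Ki on any instrument. At 75 mM, expect both Km and the clavulanate IC50 to be at least severalfold too high, however clean the traces look.

To test for interference, repeat the titration at several buffer concentrations between 10 and 100 mM, balancing ionic strength with NaCl. A growing Km with unchanged kcat signals competition.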